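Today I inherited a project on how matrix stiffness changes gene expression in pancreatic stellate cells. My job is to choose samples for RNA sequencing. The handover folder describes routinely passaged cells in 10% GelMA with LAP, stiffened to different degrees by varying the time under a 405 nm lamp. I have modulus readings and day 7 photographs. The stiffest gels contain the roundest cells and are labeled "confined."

Before I order libraries, I notice that my stiffest gels also received the most light. Illuminated LAP can kill these cells at ordinary curing doses, most likely through radicals. If I sequence now, I could report injury as a stiffness response.

I need viability first. I will digest spare gels in 3 mg/mL collagenase for 30 minutes and run annexin V/propidium iodide cytometry. Gel-free cells given LAP and each exposure, alongside untreated, LAP-only and light-only controls, will reveal damage independent of stiffness.

For new gels, my main change will be preloading the cells with 5 mM neutralized N-acetylcysteine in medium for two hours at 37 °C. I will rinse three times with PBS to preserve gelation, then harvest and cure straight away. Every stiffness group gets this, with unprotected gels for comparison. I will log dose as mW/cm² multiplied by seconds and use the least that reaches each modulus.

The rescue is only partial, and I must validate it outside roughly 10–20 kPa. I will sequence once viability is good and comparable across groups.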